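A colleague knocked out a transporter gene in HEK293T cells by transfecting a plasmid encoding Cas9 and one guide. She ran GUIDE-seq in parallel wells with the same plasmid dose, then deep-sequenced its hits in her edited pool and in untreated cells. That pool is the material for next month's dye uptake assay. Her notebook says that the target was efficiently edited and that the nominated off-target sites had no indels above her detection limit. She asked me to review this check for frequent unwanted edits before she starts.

The usual approach is to sequence only the GUIDE-seq hits, and its flaw appears when a list made in a plasmid-transfected line is used to vouch for primary cells given Cas9 ribonucleoprotein. Sites can rank differently between those systems, so every hit can be negative while an unlisted site is edited. A specificity claim then requires deep sequencing of computationally predicted sites as well, in the therapeutic cells.

Here, discovery and use share the same line, plasmid and dose. There is no change of system to reorder the sites, and frequent breaks in these cells are what her GUIDE-seq run was suited to find. Tag capture can still miss rare breaks, but an edit in a tiny fraction of the pool is unlikely to move a bulk uptake measurement.

Her check fits her question, and she should start the assay. The notebook should give the source of the sites, the number tested, the nuclease and the detection limit. Her conclusion is already confined to the nominated sites and can stand as written.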